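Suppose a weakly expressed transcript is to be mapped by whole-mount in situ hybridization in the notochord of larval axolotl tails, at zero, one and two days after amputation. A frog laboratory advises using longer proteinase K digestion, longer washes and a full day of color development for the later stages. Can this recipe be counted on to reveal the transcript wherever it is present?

It cannot, although it is a sensible first thing to try. In Xenopus laevis, conditions that stain a freshly cut notochord can leave it faint after healing. The extended recipe detects two scarce transcripts there at one and two days, but the evidence is qualitative, and nobody has established which steps matter.

For axolotl, let healed tails decide. Fix a one-day batch, then cut the healed tip off half. Run both halves through the ordinary protocol with antisense and sense probes, including tails fixed just after amputation to confirm the run.

If changes are needed, start from the frog conditions: 15 minutes of proteinase K (conventionally 10 µg/mL at room temperature), 10-minute washes in PBS with 0.2% Tween, and 24 hours in BM Purple with levamisole. Adjust these on healed tails, treating sense controls identically.

Discount any staining that the sense probe shares. When both halves stain specifically, keep the ordinary protocol. When neither does, develop longer before considering low or declining expression. When only recut tails stain, open the experimental samples after fixation or permeabilize them more.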